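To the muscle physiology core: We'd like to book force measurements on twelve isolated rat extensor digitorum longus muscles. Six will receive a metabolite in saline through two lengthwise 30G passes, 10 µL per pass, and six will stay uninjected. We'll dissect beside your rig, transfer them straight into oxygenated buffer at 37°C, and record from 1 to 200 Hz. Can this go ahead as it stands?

Deterioration in transit won't be an issue, since you're dissecting beside the rig. However, your groups differ mechanically as well as chemically. A fine point driven through a bundle of long elements may disable each one it touches, doing harm out of proportion to its diameter.

That is probably what happens to this muscle's oblique fibers. Your treated curve would sag at the top while looking fairly normal at 1 and 60 Hz, inviting the mistaken conclusion that the metabolite selectively impairs maximal contraction.

Expect the two passes alone to lower maximal specific force by around 30%, most evidently at 100–200 Hz. The 20 µL of saline makes no detectable further difference. Before we book, please add six saline muscles and six needle-only muscles, with the same number, length and direction of passes, and hold the uninjected ones for an equal time. We'll compare needle-only with uninjected for the puncture, saline with needle-only for the fluid, and metabolite with saline for the effect you want.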